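A small CDK–cyclin complex, with under 100 kDa of ordered mass, can show extreme preferred orientation on conventionally prepared cryo-EM grids. Going straight to a long collection then risks spending days on a map smeared by missing views. The evidence is a brief observation on one complex, truncated human CDK11B–cyclin L2–SAP30BP.

A workable recipe for this complex uses its published 21-residue "cryo-peptide". Dilute the protein to about 0.4 mg/mL in 40 mM HEPES-KOH pH 7.9, 200 mM KCl and 2 mM MgCl₂. On ice, add any ligand and 200 µM peptide. Apply 4 µL to plasma-cleaned UltrAuFoil R1.2/1.3 grids at 5 °C and 100% humidity, blot for 1–2 seconds and plunge. This preparation can yield maps better than 2.5 Å, but budget for upwards of ten thousand movies and for extra classification to recover rare views. Use that exact peptide, since others of similar length or lysine content shouldn't be assumed to work. Check whether any unexplained density could be bound peptide.

The cause of the bias is unknown. One face of the particle may stick to the air–water interface, and the peptide may compete for that surface. How much the peptide contributes isn't established, however, and the map quality may instead owe much to grid selection, large particle numbers and processing.

For any specimen, missing views can leave gaps in Fourier space, and neither biochemical purity nor attractive 2D classes guarantees coverage. The severity of the bias and the response to an additive depend on the particle's surface, so different subunits or construct boundaries may change both. With a similar complex, always screen 500 or more movies with live 2D classification and 3D refinement before the main collection. This costs hours and can save days.

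If bias appears or is expected, freeze one protein batch with and without 200 µM peptide in the same session, making at least two otherwise identical grids of each. Collect about 500 movies per grid in similar ice. Compare angular distributions and directional Fourier shell correlation at equal particle numbers.

Plain buffer is right when a 3D screen shows adequate coverage or the construct is known to behave well, as with CDK7–cyclin H–MAT1 lacking the flexible N-terminal domains of MAT1. Uneven views need no correction if they still fill Fourier space, as a full ring of side views does. Conventional grids also suffice for confirming that particles are intact.

If the plain grids give adequate coverage, omit the peptide. If only the peptide grids do, collect on those. If neither does, try detergent, a support film, another construct or tilting, all of which are equally legitimate remedies.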